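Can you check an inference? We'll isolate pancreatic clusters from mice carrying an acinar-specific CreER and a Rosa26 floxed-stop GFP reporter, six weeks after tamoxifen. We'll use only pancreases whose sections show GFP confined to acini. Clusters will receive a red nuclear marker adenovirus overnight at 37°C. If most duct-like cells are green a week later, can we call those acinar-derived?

Most people would ask about stray labelling of ducts, but your sections exclude that.

The warm night also caught my eye, since samples left active can end up reporting a later state. In one plasma thiol assay, a peak goes on growing for hours after preparation seems complete. With human acinar cells, warmth silences Amylase-Cre while it is being delivered, so transduction is best done overnight at 4°C.

For that to matter, the label must still be waiting to be switched on. Your recombination will have finished weeks earlier, and Rosa26 keeps expressing GFP whatever the cell becomes. Transduce at 37°C as planned, and read the green duct-like cells as descendants of acinar cells.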